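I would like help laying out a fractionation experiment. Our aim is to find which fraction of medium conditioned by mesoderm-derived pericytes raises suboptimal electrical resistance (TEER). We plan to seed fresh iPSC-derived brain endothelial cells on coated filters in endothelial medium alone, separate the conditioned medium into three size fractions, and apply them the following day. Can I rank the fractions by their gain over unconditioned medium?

Yes, that comparison answers your question. Plating these cells without the ROCK inhibitor Y-27632 roughly halves peak TEER, and pericytes or their conditioned medium bring it back up. This misleads people who take the gain as evidence that pericytes improve an already well-plated barrier. You are looking for whatever raises suboptimal resistance, so the weaker monolayer is the assay you need. An active fraction counts whether it eases plating stress, as seems more likely, or tightens the barrier directly. Treating every insert with inhibitor would hide the response.

Seed all inserts from one cell pool. Include unconditioned medium, whole conditioned medium, each fraction and the recombined fractions, all at matched concentrations relative to the starting medium. Process unconditioned medium the same way to provide a blank for each fraction. Alongside, keep a monoculture given 10 µM Y-27632 for its first 24 hours, to show what full recovery looks like.

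Read TEER daily for a week. Keep your planned plating for the test inserts, and pursue the fraction with the largest reproducible peak gain over its blank.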